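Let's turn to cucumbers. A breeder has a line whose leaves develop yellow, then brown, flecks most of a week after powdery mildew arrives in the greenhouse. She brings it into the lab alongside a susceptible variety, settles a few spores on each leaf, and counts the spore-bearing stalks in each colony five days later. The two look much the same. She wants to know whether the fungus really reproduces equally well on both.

She can't tell yet. Mildew feeds on living cells, and so few spores may postpone tissue death until after her count. Keep that sparse test for comparison, but also give both lines about 100 conidia per square millimeter and stain on day seven. Colonies will merge, so count conidiophores in random fields, dead and bare ones included, and divide by the total area examined. Those settings come from a single Arabidopsis mutant, so she should run a cucumber pilot and harvest about three days after flecking starts.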